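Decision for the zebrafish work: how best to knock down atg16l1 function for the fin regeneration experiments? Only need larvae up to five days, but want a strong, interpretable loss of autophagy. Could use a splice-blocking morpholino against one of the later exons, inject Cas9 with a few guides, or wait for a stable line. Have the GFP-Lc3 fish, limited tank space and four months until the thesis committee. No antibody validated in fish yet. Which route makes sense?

I'd inject Cas9 with three guides and analyze the F0 larvae. That gives mostly biallelic disruption within weeks, whereas homozygous mutants need two generations, or at least six months. A late-exon morpholino fades during regeneration and could leave a partly functional protein. In human cells, losing the whole WD40 domain can leave autophagy working but slower, while losing just one repeat can nearly abolish it. That may not hold in other cells or in fish, so you'd have to check both the splice product and Lc3 flux.

Target separate early exons encoding the Atg5-binding and coiled-coil regions. Inject about 1 nL of roughly 5 µM Cas9 RNP into one-cell GFP-Lc3 embryos, with control-guide siblings alongside, and check editing by amplicon sequencing. Amputate the fin fold at 2 dpf and measure regrowth at 5 dpf, across three clutches. Measure uncut fins too, to exclude developmental delay.

You can validate without an Atg16l1 antibody. Count GFP-Lc3 puncta with and without bafilomycin, and blot pooled larvae for Lc3-II. Do this first, at both 2 and 5 dpf, because maternal protein may sustain early autophagy. If it does, amputate at 3 dpf and score at 5, or add a translation-blocking morpholino, which also silences maternal mRNA, though it won't remove deposited protein.

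Confirm any phenotype with an independent guide set or atg5 crispants. If you can spare one tank, raise founders now from a low-dose, single-guide injection, since strong crispants may not reach adulthood.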